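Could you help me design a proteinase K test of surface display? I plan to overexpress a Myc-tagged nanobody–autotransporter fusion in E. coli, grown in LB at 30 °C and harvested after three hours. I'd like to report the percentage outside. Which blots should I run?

You will be inferring location from what a digestion removes. Such treatments can reach past their target, taking vulnerable material while sturdier landmarks remain. In Toxoplasma cysts, prolonged mild detergent strips a protein from the rim, so it seems to have moved inward.

Your fusion may weaken the envelope and admit protease, making internal copies count as displayed. The customary control, OmpA, can remain about 90% intact while soluble periplasmic SurA nearly halves, possibly because anchoring shelters OmpA.

Split one induced culture into mock and digested portions, using 100 µg/ml enzyme for 30 minutes at 37 °C, stopped with PMSF. Blot both for fusion, OmpA and SurA. Credit only fusion loss clearly exceeding SurA's, treat any percentage as rough, and confirm by staining unpermeabilised cells.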